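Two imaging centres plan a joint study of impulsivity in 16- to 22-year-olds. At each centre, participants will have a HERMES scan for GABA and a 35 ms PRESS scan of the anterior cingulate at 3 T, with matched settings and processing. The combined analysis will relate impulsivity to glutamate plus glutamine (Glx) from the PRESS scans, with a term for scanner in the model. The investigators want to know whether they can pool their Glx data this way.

In young people at 3 T, neither HERMES Glx estimate reliably ranks individuals as short-echo-time PRESS does, and rescaling cannot change that.

1. When does this matter? It matters when HERMES Glx replaces or joins PRESS values. Agreement differs between labs, so substitution calls for checking rank correlation in local same-voxel paired scans.
2. Does it matter here? No, because HERMES supplies only GABA, and every pooled Glx value comes from matched PRESS.
3. What should the centres do? They should combine their data and fit the planned model, accounting for scanner.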